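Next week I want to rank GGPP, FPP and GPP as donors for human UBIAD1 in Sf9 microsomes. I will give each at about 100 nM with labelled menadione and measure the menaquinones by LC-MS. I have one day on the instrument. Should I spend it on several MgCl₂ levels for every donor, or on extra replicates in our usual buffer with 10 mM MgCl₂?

Most people would replicate the usual buffer, but that would only repeat its bias. In these microsomes, added magnesium suppresses MK-4 formation from GGPP while stimulating the FPP and GPP reactions, tilting my ranking toward shorter donors. Labs get different results, and purified, yeast-expressed enzyme with 10 µM GGPP gains from magnesium and prefers a lower pH, so I need my own curves. I will start GGPP unsupplemented, run each donor at 0, 0.1, 1, 10 and 30 mM, compare pH 7.0 with 8.5, and state the magnesium beside every ranking.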